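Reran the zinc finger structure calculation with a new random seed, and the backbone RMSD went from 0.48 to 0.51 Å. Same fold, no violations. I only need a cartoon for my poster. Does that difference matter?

No, a change of 0.03 Å is ordinary variation between random seeds, and with the same fold and no violations, either run is fine. Draw the cartoon from the model closest to the mean, show the zinc as a sphere with its coordinating side chains as sticks, and take any RMSD you quote from the run you display.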